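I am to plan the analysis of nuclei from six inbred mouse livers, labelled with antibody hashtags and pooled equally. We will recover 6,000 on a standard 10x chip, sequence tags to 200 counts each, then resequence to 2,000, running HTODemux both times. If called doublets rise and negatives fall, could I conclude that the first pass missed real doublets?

What catches my eye is that several separate tests feed one verdict, and any single positive is enough. Under that rule, false alarms accumulate and look like improved sensitivity. Pika surveys do this: accept every call, dropping and haypile, and occasional mistakes about each make vacant plots appear occupied.

Each of my nuclei has five wrong tags to be mistaken about. I could congratulate myself on cleaner data while deleting good nuclei. With lipid tags, HTODemux and GMM-Demux can overcall doublets past an optimal depth, probably as contamination becomes detectable. That evidence is thin, and for antibody-tagged nuclei I have only a suspicion.

So the rise alone wouldn't justify the conclusion. Loading predicts 4.8% doublets, with 4% visible between samples, and resequencing cannot change that. A climb towards 4% could be recovery, while a climb well beyond it would indicate overcalling.

As we'll already exceed 100 counts, I'll start with demux_tags or deMULTIplex2 and resequence only if the tags are noisy. If we do, I'll compare it with HTODemux at full depth and in triplicate downsamples from 0.1% to 50%. I'll also check any replacement, especially hashSolo or hashedDrops, for missing doublets and excess unassigned nuclei.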